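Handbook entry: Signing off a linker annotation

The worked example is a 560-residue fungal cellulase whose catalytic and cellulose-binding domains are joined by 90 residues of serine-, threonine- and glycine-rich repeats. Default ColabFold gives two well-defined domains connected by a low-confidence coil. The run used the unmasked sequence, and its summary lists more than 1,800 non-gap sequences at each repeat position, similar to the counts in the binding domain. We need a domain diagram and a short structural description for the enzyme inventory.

1. Read the depth within the repeats before interpreting their shape. Coil can be a search artefact when MMseqs2 aligns the globular parts of a protein but leaves low-complexity sequence almost uncovered, or when someone masks it. Those cases call for an unmasked Jackhmmer search. Here every repeat position has well over a thousand sequences, so that cause is absent.

2. Keep the default alignment and its models. The purpose of changing the search would be to fill a hole in coverage. With coverage already deep, the extra computing is unlikely to change the annotation.

3. Inspect all five models in the normal way. Check that each domain keeps its fold and note where confidence drops, because those transitions help locate the ends of the connecting segment.

4. Set the boundaries from pLDDT and the predicted aligned error plot. Residues within one domain should have low error relative to one another. Mark the boundaries as approximate, since confidence usually fades over several residues.

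5. Draw two domains and label the segment between them as a predicted flexible linker. Some repeats really are disordered, and both the composition and the prediction support that reading here.

6. Avoid quoting a distance or angle between the domains if their relative position is uncertain. The route taken by a low-confidence coil is largely arbitrary and should not be presented as the enzyme's shape in solution.

7. File the search settings together with depth and pLDDT for each region. A later reader can then see that the linker was well represented in the alignment.

8. Sign off the entry as a computational annotation. If a future project depends on how the linker actually moves, measure it under the relevant conditions, for example by solution NMR. The inventory needs no further prediction.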